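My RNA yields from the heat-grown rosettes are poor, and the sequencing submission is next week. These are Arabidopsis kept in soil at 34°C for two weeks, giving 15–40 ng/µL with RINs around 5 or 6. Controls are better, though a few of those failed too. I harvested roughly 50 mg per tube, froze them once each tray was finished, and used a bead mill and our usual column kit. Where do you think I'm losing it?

Most likely you're losing it between cutting and lysis, since some controls failed too. Waiting to finish a tray gives wounded tissue time to deteriorate and changes its expression profile. Put each sample into liquid nitrogen within seconds, using prelabelled tubes with the beads already in.

Thawing in the mill is the other strong suspect, particularly for low RINs. Chill the adapters in liquid nitrogen if they're rated for it, grind in 30-second bursts and refreeze between them. Add lysis buffer with fresh reducing agent to the still-frozen powder and vortex immediately.

Heat-stressed leaves also contain less RNA as they senesce, and more compounds that interfere with columns. Take about 30 mg of young, green tissue, clear the lysate well, and elute in 30 µL.

Tomorrow, compare immediately frozen hot and control samples, each ground by mill and by mortar under nitrogen. If all are good, it was the delay. If only the mortar works, it's the mill. If only the hot samples fail, try CTAB extraction with lithium chloride precipitation. If everything fails, replace the reagents.

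Send the facility your traces now, because chloroplast rRNA peaks depress leaf RINs and your concentrations may already suffice. If you can't reharvest, ask about plant rRNA depletion, which tolerates partial degradation, and use it for every sample.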